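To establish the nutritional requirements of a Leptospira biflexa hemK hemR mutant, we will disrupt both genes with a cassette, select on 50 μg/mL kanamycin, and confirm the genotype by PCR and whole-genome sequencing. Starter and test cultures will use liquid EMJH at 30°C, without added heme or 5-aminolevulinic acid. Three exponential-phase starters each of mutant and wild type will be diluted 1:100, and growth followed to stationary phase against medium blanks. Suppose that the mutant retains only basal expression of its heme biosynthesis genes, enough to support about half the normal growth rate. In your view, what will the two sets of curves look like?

Leptospira biflexa has its own heme biosynthesis pathway, which HemK and HemR regulate. Disrupting the regulators leaves the enzymes' genes intact, and under the stated assumption their basal expression supplies enough heme for continuous growth at about half the normal rate.

One might wonder whether heme or 5-aminolevulinic acid carried over with the inoculum could account for that growth. This would require a substantial reserve, but the starters are themselves grown without either supplement. The 1:100 dilution then demands nearly seven doublings just to regain the starter density, spreading any inherited heme across a hundred times as many cells. Carryover cannot sustain such a curve. Because the starters are already growing exponentially in the same medium, neither strain should need much time to adapt.

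Both sets of cultures should therefore show little lag, followed by exponential growth and a stationary plateau, with the three replicates of each strain lying close together. On a plot of log density against time, the mutant's slope will be about half that of the wild type, so it will take roughly twice as long to reach a given density from an equal inoculum. Its final density may approach the wild type's, although growth rate alone does not fix the yield. The mutant will grow slowly but steadily to stationary phase, showing impaired growth without an absolute requirement for added heme or its precursor.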